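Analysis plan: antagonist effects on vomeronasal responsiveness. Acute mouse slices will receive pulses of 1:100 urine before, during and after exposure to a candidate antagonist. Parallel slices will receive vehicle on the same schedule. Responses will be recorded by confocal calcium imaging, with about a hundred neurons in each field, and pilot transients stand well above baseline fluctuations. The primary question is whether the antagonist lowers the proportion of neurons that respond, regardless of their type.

Urine will remain the stimulus. It becomes inadequate when partial block is measured under voltage clamp, where its few picoamperes justify screening for the rarer cells that give roughly 500 pA to 10 nM estradiol disulfate (E1050). Here the endpoint is a count of clearly resolved calcium responses, so broad activation is an advantage. We will apply one prespecified response threshold throughout, divide responders by viable neurons in each period, and compare the change between antagonist and vehicle slices. The mouse will be the unit of replication, and washout will test reversibility.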